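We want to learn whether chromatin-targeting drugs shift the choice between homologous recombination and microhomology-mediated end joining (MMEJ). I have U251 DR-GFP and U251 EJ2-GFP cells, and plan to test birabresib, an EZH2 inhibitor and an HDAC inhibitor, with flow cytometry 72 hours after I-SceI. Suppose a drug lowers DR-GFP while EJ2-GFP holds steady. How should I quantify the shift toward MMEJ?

The natural first move is to divide the EJ2-GFP response by the DR-GFP response, but that could suggest a shift where both pathways have declined. Birabresib turns U251 EJ2-GFP cells green without I-SceI, and added background can conceal reduced repair. The artifact isn't established for your other drugs or for DR-GFP, so judge each pairing separately.

1. Run all three drugs and vehicle without nuclease in both lines, alongside the main samples, at identical doses and times.
2. Read those GFP-positive percentages first. Mark a pairing as confounded if its rise over vehicle is sizable compared with that line's usual I-SceI signal.
3. For affected drugs, measure repair with pre-cut, non-replicating reporter plasmids. Pretreat for 2 hours, transfect, and read 24 hours later.
4. Normalize to a transfection marker and to wild-type fluorescent protein plasmids transfected in parallel with each treatment.

Expect birabresib to reduce the plasmid MMEJ signal strongly, although its effect on chromosomal MMEJ is still an open question. Calculate a shift from the integrated reporters only for drugs that leave both backgrounds unchanged.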